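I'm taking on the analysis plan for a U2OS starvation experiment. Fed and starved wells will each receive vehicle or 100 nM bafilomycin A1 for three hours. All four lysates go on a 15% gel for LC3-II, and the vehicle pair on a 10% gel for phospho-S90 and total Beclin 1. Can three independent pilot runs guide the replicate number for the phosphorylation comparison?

One experiment combines a signalling readout with a reagent that acts on live cells, and such reagents can reset the reference. Antibody used to label endothelial secretion, for instance, traps the cargo and distorts an actin drug's apparent effect. Bafilomycin at this exposure induces S90 phosphorylation in fed cells, probably oxidatively, so a treated reference could shrink my effect estimate and inflate the replicate count.

But that needs treated lysates in the phosphorylation ratio, and only vehicle lysates reach that gel. These are exactly the lanes from which starvation signalling should be judged. I'll normalise phospho-S90 to total Beclin 1, calculate the log starved-to-fed ratio for each run, and use the scatter for the usual rough sample-size estimate.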